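Dear student,

One setting imposed on unlike things favours whichever it happens to suit. In cell fusion assays, a shortened receptor can be rescued by a peptide supplying its missing end. Given the intact receptor's schedule, it looks less capable than it is, probably because it engages more slowly.

Likewise, the activity of the brain's navigation cells traces a doughnut shape. Analyse only the busiest moments, and recordings show it better than simulations without rhythms do. Choose moments randomly, and the simulations win. Now to your plan.

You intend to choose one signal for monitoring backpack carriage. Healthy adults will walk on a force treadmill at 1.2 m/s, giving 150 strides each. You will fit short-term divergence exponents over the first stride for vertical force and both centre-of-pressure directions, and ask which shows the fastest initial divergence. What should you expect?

Your signals may run on different timescales, and one interval will catch them at different stages. They are your receptors, and the window is your schedule. Expect vertical force to be understated, because its fit includes plateau, so you could discard it wrongly.

In ordinary walking, its log divergence curve bends at about 0.5–0.75 stride. Mediolateral centre of pressure bends at 1.5–2 strides, and anteroposterior later still. Waveform period won't tell you this, and a load might shift it, so plot each curve until it levels. Fit between its first crossings of 10% and 90% of the climb from starting value to maximum, unless a long, slow rise dominates. This is consistent, though not proven more reliable, so check that your ranking survives slightly different thresholds.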